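A fly physiologist would naturally assume that if cholesterol gets arrested larvae to moult, cholesterol supply was their problem. Apparently it can push a generally feeble hormone pathway through one moult, probably using what enzyme remains, before development stalls again. Later stages expose the false rescue.

What I take from this is that a first visible response can fall well short of the full effect, making treatments look better than they are.

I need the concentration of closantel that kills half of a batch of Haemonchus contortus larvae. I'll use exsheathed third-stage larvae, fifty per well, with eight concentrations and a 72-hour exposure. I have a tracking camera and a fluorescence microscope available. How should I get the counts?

Ceasing to wriggle would be my first moult, and dying the full effect. Tracking alone might put the lethal concentration far too low.

That's a suspicion for nematodes, but juvenile liver flukes can live for days, wholly immobile, at about a thousand times a related drug's motility IC50. Neither complete nor potent paralysis estimates killing.

I'll report tracking as motility inhibition, then wash and apply a live/dead stain. Because the cuticle may exclude dyes, I must first show that it separates untreated from heat-killed larvae. Only validated viability counts will go into my lethal concentration.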